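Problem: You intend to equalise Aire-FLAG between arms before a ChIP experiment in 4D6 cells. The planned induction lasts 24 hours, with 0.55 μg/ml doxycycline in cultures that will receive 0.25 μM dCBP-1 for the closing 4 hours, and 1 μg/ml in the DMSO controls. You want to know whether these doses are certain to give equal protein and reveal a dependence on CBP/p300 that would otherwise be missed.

Explanation: Neither outcome is guaranteed. Reducing doxycycline is a workable way to equalise protein, and Aire signal at super-enhancers drops under these conditions, but 0.55 μg/ml is only a starting dose. The definite effect in 4D6 cells is a small gain in the Aire-tail fusion Gal4DBD-CTT after 24 hours of dCBP-1 or A-485. A gain in Aire after brief degradation is more tentative. It is also unproven that matching changes the conclusion, since 4 hours of 3 μM A-485 reduces Aire signal apparently without a dose cut. Matching is worthwhile because it removes an abundance difference that spike-ins cannot.

Action: On your ChIP schedule, prepare triplicates of DMSO at 1 μg/ml doxycycline and dCBP-1 at both 1 and 0.55 μg/ml. Immunoblot whole-cell SDS lysates and nuclear fractions quantitatively, confirming degradation in the same material and judging total Aire from the lysates. If equal doses already match, use them. If they don't, take 0.55 μg/ml when it matches the control, or titrate further, and crosslink at the dose that does.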